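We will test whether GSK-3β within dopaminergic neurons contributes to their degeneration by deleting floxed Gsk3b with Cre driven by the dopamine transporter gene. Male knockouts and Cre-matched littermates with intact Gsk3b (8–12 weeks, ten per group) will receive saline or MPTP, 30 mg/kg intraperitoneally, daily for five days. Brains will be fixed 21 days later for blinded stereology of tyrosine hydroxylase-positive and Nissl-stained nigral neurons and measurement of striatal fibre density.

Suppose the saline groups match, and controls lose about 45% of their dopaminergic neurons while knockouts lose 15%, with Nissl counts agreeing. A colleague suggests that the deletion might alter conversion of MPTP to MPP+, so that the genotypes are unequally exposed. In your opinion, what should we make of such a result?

Let's start with where MPP+ is made. MPTP is oxidised by MAO-B, mainly in astrocytes, while our deletion is confined to dopamine transporter-expressing neurons. To turn a 45% loss into 15%, we would probably need exposure to fall by tens of percent, as a rough estimate. These neurons contribute very little of the conversion, and an indirect change of that size in glia or liver is unlikely.

Uptake is a closer competitor, since MPP+ enters through the transporter and is sequestered by VMAT2. A Cre knock-in can cost one transporter allele, but both our groups carry Cre, so that cancels. GSK-3β could still affect transporter trafficking, although matching saline groups give us no hint of altered terminals and a large uptake deficit is speculative.

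Could we merely be preserving tyrosine hydroxylase staining? At 21 days the main wave of death is over, and agreeing Nissl counts tell us that the cells really are spared.

We should therefore conclude that GSK-3β within dopaminergic neurons contributes to their MPTP-induced death, with deletion preventing about two-thirds of the loss. Altered conversion is an unlikely explanation. Striatal MPP+ about 90 minutes after dosing would answer our colleague, and a dopamine uptake assay would help locate where the kinase acts.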